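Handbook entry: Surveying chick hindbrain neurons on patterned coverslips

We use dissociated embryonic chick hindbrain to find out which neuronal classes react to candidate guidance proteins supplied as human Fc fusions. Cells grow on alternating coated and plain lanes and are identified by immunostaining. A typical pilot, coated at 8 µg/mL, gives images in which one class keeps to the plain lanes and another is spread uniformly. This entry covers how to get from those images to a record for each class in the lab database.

1. Before recording any class as unresponsive, set up the pilot concentration and at least five times that concentration together, here 8 and 40 µg/mL. This step matters most. Trapping cells can take more protein than repelling them, so avoidance by one class does not validate the dose for another.

2. Precluster with fluorescent anti-human IgG, which also marks the lanes. The antibody need not rise fivefold. As a guide, the mouse EphB1-Fc recipe pairs 10 µg/mL protein with 30 µg/mL antibody, and 50 with 80.

3. Prepare Fc-only coverslips at matching molarity and antibody concentration for both doses, because a heavy coating could itself bias cell position.

4. Coat for 30 minutes at 37°C, overlay laminin and poly-L-lysine, seed about 750 cells/mm², and fix after two days. Handle all conditions alike so that they can be compared.

5. Tally cell bodies by class, since opposite responses can cancel in a pooled count. Divide by lane area to correct for unequal widths, then compute D_on/(D_on + D_off). No preference gives 0.5.

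6. Adopt a dose that reveals the responses of both classes while its control stays near 0.5. A shifted control means that the surface is contributing.

7. If a class remains uniform, compare a downstream signal on and off the lanes, such as Src phosphotyrosine 418 where relevant. A difference suggests detection and warrants more protein.

8. Follow any accumulation with time-lapse imaging or explant outgrowth scored by class, because arrest, attraction and adhesion look alike after fixation. Pathway drugs offer a further check, but a drug-induced preference alone does not prove arrest.

9. Enter the doses, protein lot and surface with every result. The fivefold margin rests on limited mouse evidence, and some stop responses may need no increase, so let your own titration decide for chick.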